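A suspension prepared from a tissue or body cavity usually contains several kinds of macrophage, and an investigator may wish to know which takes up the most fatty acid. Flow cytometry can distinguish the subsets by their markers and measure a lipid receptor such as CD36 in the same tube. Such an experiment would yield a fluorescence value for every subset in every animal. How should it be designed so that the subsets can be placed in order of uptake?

The order should come from a measurement of uptake. An antibody applied on ice reports the receptor exposed on the cell, and this can rank subsets in reverse. Among naive mouse peritoneal macrophages, the MHCII+CD206+ subset bears less surface CD36 than the F4/80-high resident subset, yet takes up more of the fluorescent fatty acid BODIPY C16 ex vivo. An internal pool of CD36 and uptake independent of CD36 are both possible explanations, and a direct assay works with either.

To perform the assay, wash one million cells in pre-warmed RPMI. Incubate them at 37 °C for 20 minutes in 200 µl RPMI supplemented with 0.5 mM BSA and 5 µM BODIPY C16. Mitochondrial potential and mass can be read alongside by including 5 nM TMRM and 20 nM MitoTracker Deep Red, although neither is a validated predictor of uptake. Process a matched control that lacks only BODIPY C16.

Next, wash the cells twice in cold PBS containing 2% FBS and 2 mM BSA. Stain for viability and identifying markers, including F4/80, MHCII and CD206, and acquire without delay. For each subset, calculate uptake as its median fluorescence with BODIPY C16 minus its median in the control. Treat subsets from the same animal as paired observations.

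The source of the cells determines whether CD36 can ever replace this procedure. For naive mouse peritoneum, expect the reversal and use the assay from the outset. For other tissues, infected animals, or cultured or human macrophages, begin with cells from a few animals or donors. Stain part of each sample for CD36 in the cold, assay uptake in the remainder, and compare the two orders within each sample. If they agree, CD36 may be used as an approximate guide for those subsets under those conditions. If they conflict, rank the subsets by measured uptake.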